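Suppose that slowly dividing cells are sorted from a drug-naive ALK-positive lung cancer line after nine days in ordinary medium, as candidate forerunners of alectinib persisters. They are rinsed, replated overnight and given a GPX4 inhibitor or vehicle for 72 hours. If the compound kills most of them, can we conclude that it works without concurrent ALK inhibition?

The claim depends on freshly rinsed cells being free of a treatment. When a sample brings that treatment along, the control is already treated, and a single agent is really half of a combination. Persisters selected in alectinib raise this difficulty: their ALK remains suppressed a day after washing, possibly because they retain drug.

Carryover, however, requires an earlier exposure. These cells are drug-naive and were chosen by sorting, so they have no alectinib to retain and no inhibition to recover from. Their vehicle wells are a true untreated baseline. Normalise viability to those wells as usual, and report that the compound kills this slowly dividing population without concurrent ALK inhibition.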